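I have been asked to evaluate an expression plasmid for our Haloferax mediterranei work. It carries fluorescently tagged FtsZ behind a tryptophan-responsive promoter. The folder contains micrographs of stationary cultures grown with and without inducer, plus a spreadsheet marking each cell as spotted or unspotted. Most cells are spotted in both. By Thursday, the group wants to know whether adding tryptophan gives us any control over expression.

That spreadsheet cannot settle it, because even a little leaked FtsZ could assemble into spots. I need spot counts, sizes and background-subtracted intensities at matched, unsaturated settings. In H. volcanii, leak spots tend to be multiple and about tenfold dimmer than the solitary induced focus. That may not transfer to our species, so I will measure it.

I will also dilute both cultures, keeping their inducer levels, and image at 0, 6, 12 and 18 hours. Clearance by about 12 hours would fit leak. Lingering bright foci would suggest aggregates and call for gentler induction.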